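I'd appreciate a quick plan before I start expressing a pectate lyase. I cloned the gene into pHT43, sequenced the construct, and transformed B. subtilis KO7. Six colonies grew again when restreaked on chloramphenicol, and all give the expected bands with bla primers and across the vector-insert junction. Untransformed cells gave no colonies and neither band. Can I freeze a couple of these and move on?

Yes, go ahead. Resistance and PCR become misleading when the host chromosome already contains pieces of the vector. That happens in WB800 and WB800N, where an integrated pBR322 derivative supplies bla, ColE1, and cat sequences that both amplify and offer a site for recombination. You used KO7, whose protease deletions are markerless and which lacks those remnants. Your results can be read in the ordinary way, and your negative host control agrees with that reading.

Grow two of the restreaked clones with chloramphenicol and store them as glycerol stocks at −80 °C. For the first expression test, grow fresh cultures under selection to mid-log phase and induce with IPTG, keeping an uninduced portion of each. Grow untransformed KO7 without antibiotic as well, because B. subtilis has pectate lyase activity of its own.

Collect supernatants at several times, and examine them by activity assay and SDS-PAGE. Save the pellets so that you can tell weak expression from poor secretion. Then use the better clone and harvest time for your larger culture.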